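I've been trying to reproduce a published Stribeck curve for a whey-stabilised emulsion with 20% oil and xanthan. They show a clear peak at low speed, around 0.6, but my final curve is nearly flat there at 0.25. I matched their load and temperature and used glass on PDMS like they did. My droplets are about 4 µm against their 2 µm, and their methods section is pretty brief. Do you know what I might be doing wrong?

My best bet is a difference in the PDMS surface or in which sweep you're reporting. Friction around 0.6 suggests a poorly lubricated contact, while 0.25 suggests an established oil or protein film. If your final curve is an average or a later sweep, plot the sweeps separately, including any discarded as running-in. A gum-thickened emulsion can lubricate better with each sweep, probably as it breaks down and releases oil, so the peak may be clear only in the first upward one. If it returns with each fresh loading, average those first sweeps and compare that with their curve.

Next, run water on fresh PDMS, which should give roughly 1 at low speed. If your used PDMS reads much lower, suspect residue and use a new piece per loading, cleaned with detergent, water and isopropanol, then dried. If both read low, check roughness, any plasma treatment and calibration.

If water looks normal, suspect the droplets, since larger ones tend to coalesce and oil the contact more readily. Homogenise part of the batch to 2 µm before adding xanthan, match their pH and salt, and compare the two.

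Check the speed axis as well. On a rheometer, a very low-speed peak can be the breakaway from static friction, which you'll miss by starting too fast. Try a fresh loading, rested under load for two minutes, then ramped up from their lowest speed.

Failing that, ask the authors about PDMS preparation, run-in, sweep selection and whether the contact was sliding or rolling.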